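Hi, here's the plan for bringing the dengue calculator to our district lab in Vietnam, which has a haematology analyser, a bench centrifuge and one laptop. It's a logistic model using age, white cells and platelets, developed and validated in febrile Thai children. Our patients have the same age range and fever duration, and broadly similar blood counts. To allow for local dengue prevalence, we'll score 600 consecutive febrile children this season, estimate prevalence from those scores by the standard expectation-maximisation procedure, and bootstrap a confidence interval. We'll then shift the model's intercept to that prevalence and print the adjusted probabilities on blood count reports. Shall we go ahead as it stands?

Your equipment is ample for the calculation, and matching age and fever duration removes two important sources of mismatch, since counts change with both. Consecutive enrolment limits selection bias, and 600 children should give reasonable precision.

The difficulty is what the expectation-maximisation step takes for granted. It finds the mixture of Thai-like dengue and Thai-like non-dengue children that best explains your scores. That works if only the proportions have changed, with each group's counts distributed as before. Dengue itself may look similar in both places, but the non-dengue group is whatever else causes fever locally. Scrub typhus, typhoid and other viral infections can lower platelets or white cells, and their share varies with district, season and referral pattern. Broadly similar counts overall don't settle this, because more dengue and more dengue mimics can produce much the same distribution.

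A simplified, hypothetical example shows the scale. Suppose a score threshold flags 80% of dengue and 20% of other fevers in Thailand. If your true prevalence is 20% but 30% of your other fevers are flagged, 40% of all children will be flagged. Using the Thai rates, you would infer a prevalence of 33%. Using the full scores has the same vulnerability, and the bootstrap would simply put an interval around the biased estimate. Shifting the intercept would then carry that error into every report, potentially steering clinicians away from infections that need antibiotics.

Nothing in the plan checks a prediction against a diagnosis, so you could have substantial miscalibration without noticing. I wouldn't print the probabilities yet. Keep the 600-child series, but use your centrifuge to separate serum and send it to a reference laboratory for dengue PCR or NS1 testing, with IgM for later presentations, regardless of score. If cost is limiting, test a random subset of a few hundred. Use those diagnoses to check discrimination and recalibrate the intercept and, if needed, the slope, then release probabilities only if they agree acceptably with local outcomes.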